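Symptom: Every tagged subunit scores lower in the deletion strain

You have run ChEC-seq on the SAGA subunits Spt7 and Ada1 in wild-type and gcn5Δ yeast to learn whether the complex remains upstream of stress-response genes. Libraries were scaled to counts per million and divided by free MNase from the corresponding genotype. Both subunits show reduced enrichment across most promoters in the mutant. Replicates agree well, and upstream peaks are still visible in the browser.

Possible cause: The denominator may have grown. Free MNase is expressed from a promoter that can respond to the deletion, and its cleavage also depends on chromatin accessibility. Equalizing read totals need not correct either effect. When only the control increases k-fold, log2 enrichment drops by log2(k) for every fusion divided by it.

Diagnosis: Inspect the two scaled free-MNase tracks on one axis. Run a western blot for free MNase and both fusions in each background. A difference in either test is reason to stop dividing by the control.

Remedy: Reference each promoter to its own gene's transcription end site within the same library. That site is open to the enzyme and shares the promoter's digestion conditions.

1. Confirm that neither fusion binds gene ends and that the deletion does not selectively open or close them. If either occurs, this remedy is unsuitable.
2. Count signal across the 500 bp upstream of each transcription start, allowing for strand. Call this U.
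3. Count signal from 250 bp before to 250 bp after the end site. Call this T.
4. Put both in counts per million and average consistent replicates. Remove genes where T is too small to give reproducible ratios.
5. Work out E = log2(U/T) per strain and D = E(gcn5Δ) − E(wild type).
6. Apply a Wilcoxon rank-sum test to the two genotypes' E values for your predefined stress genes. Rerun it after excluding end windows that overlap bound neighboring promoters.
7. Graph E for free MNase next to the fusions, and neither divide by it nor subtract it.

Verification: Both controls should score similarly low, and wild-type fusions should stand clearly above them. A decline that the control matches is not evidence of lost SAGA. A decline in a fusion that has become less abundant is inconclusive. This normalization has not been benchmarked against alternatives, so report gene-set trends and confirm important ones by ChIP.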